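This entry is for choosing nanodisc lipids for laser-induced liquid bead ion desorption (LILBID) mass spectrometry, where lipids that stay attached to proteins broaden peaks.

Expecting anionic, hydrogen-bonding headgroups to cling better overestimates their retention. In empty discs in negative-ion mode, judged by peak width, phosphatidylglycerol (PG) leaves no more lipids on the scaffold than phosphatidylcholine (PC) with the same chains. With dioleoyl chains on 12 nm discs, expect about 20 per scaffold monomer for PG, PC and phosphatidylserine alike. With dimyristoyl chains, PG (DMPG) leaves roughly half as many as PC, which barely responds to the change of chains. Choose headgroup and chains together. Going from 12 to 8 nm discs removes a few more of either dimyristoyl lipid.

Longer or more unsaturated chains probably help PG stay attached. One possibility is that the scaffold mainly grips tails and headgroup bonds add little, although that leaves the dimyristoyl gap unexplained. Alternatively, negatively charged scaffold ions may shed anionic lipids unless longer chains hold them.

For crowded membrane protein spectra, use DMPG discs. They give narrower peaks than dimyristoyl or dioleoyl PC, both when empty and when carrying proteorhodopsin. Nearly equal masses can still overlap and need isotope labeling or a scaffold of different mass. Confirm activity and oligomeric state in the chosen lipid, since E. coli MraY, for example, dimerizes in DMPG but stays monomeric in dimyristoyl PC.

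Before counting lipids, check disc homogeneity by size exclusion, and treat scaffold trimers or tetramers in spectra as signs of poor assembly. One workable sample is 30–50 µM empty discs in 50 mM ammonium acetate, pH 6.8. In negative-ion mode, raise the laser energy until scaffold monomers with resolved lipid adducts appear, then hold it fixed across samples. With 6 ns pulses at 2.94 µm, dipalmitoyl PC discs survive 10 mJ and break apart at 23 mJ.

One way to estimate the count uses full peak widths at half maximum on a mass scale: N = (width of lipid-bearing scaffold monomer − width of bare scaffold) / lipid mass. This measures spread, so also record the centroid shift if you need a mean.

These counts apply to empty discs. For positive-ion mode or electrospray, compare replicate empty DMPG and PC discs under your conditions before committing scarce protein. Keep PC when its peaks are already resolved or the protein needs it. Otherwise, default to DMPG in negative-ion mode.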